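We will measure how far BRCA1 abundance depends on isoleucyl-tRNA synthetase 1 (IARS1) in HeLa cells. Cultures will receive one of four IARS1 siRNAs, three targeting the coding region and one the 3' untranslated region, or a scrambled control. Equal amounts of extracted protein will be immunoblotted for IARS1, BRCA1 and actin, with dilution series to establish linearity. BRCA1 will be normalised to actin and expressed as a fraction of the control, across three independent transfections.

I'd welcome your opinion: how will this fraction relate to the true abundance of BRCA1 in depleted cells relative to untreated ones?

The measured quantity is BRCA1 per unit actin, so the first question is whether slower translation distorts it. Knockdown might leave roughly 10–30% of IARS1, which could limit charged isoleucyl-tRNA. BRCA1 turns over within hours, whereas actin and much bulk protein last for days and are diluted mainly by division, roughly daily in HeLa cells. Over a typical two- or three-day knockdown, BRCA1 could therefore fall while actin holds steady. That would be a real fall in abundance, correctly reported. It would complicate a claim about specific stabilisation, but no such claim is needed here.

The denominator could mislead if actin changed as a share of total protein. A spurious halving would require that share to double, which is implausible for such an abundant, stable protein. Shifts of roughly 10–20% are more credible and would show up with equal protein loading. Saturation is also possible, since actin outnumbers BRCA1 by perhaps a thousandfold or more, but the dilution series addresses it.

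Finally, scrambled siRNA stands in for untreated cells. Transfection can alter growth and hence BRCA1, but the effect is usually modest under non-toxic conditions, and an untreated lane would confirm this.

The fraction should therefore track true relative BRCA1 abundance per unit protein, within ordinary blotting error of roughly 20%. A reading of 0.4 means about 40% of the control level, averaged over the culture. Agreement among the four siRNAs would support dependence on IARS1, while leaving open whether synthesis, degradation or cell-cycle distribution is responsible.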